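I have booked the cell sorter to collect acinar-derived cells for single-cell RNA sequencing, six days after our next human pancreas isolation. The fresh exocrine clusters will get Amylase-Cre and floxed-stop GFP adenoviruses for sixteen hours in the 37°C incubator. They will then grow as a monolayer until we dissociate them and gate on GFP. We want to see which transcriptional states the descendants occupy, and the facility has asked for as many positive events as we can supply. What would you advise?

Move those sixteen hours into a 4°C refrigerator. Your gate depends on Cre, and warmth starts silencing its amylase promoter before delivery is complete. Cold keeps the cells acinar while the adenoviruses still transduce them, so more should end up sortable.

Use chilled serum-free medium and a multiplicity of 100 per virus. In the morning, wash and plate with serum at 37°C, leaving five days for fluorescence to develop. Budget for somewhat under a third being positive. That estimate rests on little evidence, so run a warm-transduced aliquot through the sorter too.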